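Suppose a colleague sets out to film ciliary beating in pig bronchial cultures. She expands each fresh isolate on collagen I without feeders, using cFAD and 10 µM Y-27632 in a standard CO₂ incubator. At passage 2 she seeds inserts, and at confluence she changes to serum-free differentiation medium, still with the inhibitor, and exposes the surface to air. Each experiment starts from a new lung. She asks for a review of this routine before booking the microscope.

The thing to check in such a routine is how long the cells are expanded before they must differentiate. Feeder-free pig airway cells kept with Y-27632 at ambient oxygen can lose the ability to sustain a differentiated sheet by about passage 30. They look normal in the flask and even form a monolayer, which then comes apart at air-liquid interface. Work at that age calls for expansion at 2% O₂ from isolation.

Her inserts are seeded at passage 2, however, and ambient expansion with the inhibitor is fine for cells differentiated that early. Because every experiment begins with a new lung, the passage number will not creep upward over the project. A tri-gas incubator would add cost to solve a problem that her design does not have.

She should make the ordinary checks that any filming experiment needs, confirming that the sheet is intact, that resistance has developed and that cilia are present. She can keep her routine as written and book the microscope.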